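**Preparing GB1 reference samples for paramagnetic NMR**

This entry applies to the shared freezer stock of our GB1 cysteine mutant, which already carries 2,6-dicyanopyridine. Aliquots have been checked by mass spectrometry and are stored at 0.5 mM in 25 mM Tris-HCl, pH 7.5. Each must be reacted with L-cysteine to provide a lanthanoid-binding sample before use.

The storage buffer contains no NaCl, so the dilute cysteine typical of cyanopyridine ligations may convert neither nitrile overnight.

1. Include 300 mM NaCl in the reaction, because the condensation depends on salt.
2. Supply 0.5 M cysteine, because concentrations below 100 mM tend to leave one nitrile unreacted.
3. Incubate at 50 µM protein in 50 mM Tris-HCl, final pH 7.5, for 30 minutes at 25 °C, with 10 mM TCEP to prevent cystine deposits.
4. Require a 208 Da gain over the stock before removing salt, since this confirms both condensations.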